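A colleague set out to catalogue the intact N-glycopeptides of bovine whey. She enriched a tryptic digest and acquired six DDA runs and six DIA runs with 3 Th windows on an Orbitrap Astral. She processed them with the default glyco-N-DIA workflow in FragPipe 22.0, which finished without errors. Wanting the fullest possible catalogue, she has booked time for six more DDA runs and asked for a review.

Those extra runs cannot complete the library, and neither can a longer glycan list. This workflow exports only glycans with UniMod identifiers, which can cost nearly half the identifications. That estimate comes from plasma, so she should count how many of her identified peptide-glycan pairs reached the library.

For the catalogue, she should search her DIA files directly in Byonic, with precursor mass and charge computed from MS1, at a 1% false discovery rate. DIA-Umpire may give only a quarter as many matches, and treating DIA as DDA in MSFragger almost none.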